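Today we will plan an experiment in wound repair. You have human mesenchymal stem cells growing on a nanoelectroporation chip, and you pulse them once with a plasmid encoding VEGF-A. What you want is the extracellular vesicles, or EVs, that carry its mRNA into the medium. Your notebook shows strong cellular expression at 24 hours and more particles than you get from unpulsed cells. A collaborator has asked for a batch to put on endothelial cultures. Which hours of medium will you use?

Many of you will reason that transcription comes first, then packaging, then release, and choose hours sixteen to twenty-four. You could be eight to sixteen hours late.

Think of three curves. Cellular mRNA reaches its maximum at roughly eight hours and stays high. Particle release reaches its maximum at roughly twelve. But mRNA in the EVs can already be at its height at eight, and it falls away fast. Neither observation in your notebook tells you about that third curve.

So start sampling from the pulse. Every four hours, out to thirty-two, take off the medium, keep it and replace it. Do likewise for untreated cells and cells pulsed in buffer, since poration alone boosts secretion. Separate the small EVs by size exclusion and count them. Call each interval's total N. Treat their RNA with DNase and quantify VEGF-A copies against a synthetic mRNA curve. Call that total M. Your loading is M over N. If the early values look suspiciously good, run controls without reverse transcriptase before blaming the plasmid.

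Now comes the decision. For each possible finishing time, add up M from the start. That is your yield. Divide it by the sum of N, and you have the loading of the pool. Finish when another interval would supply lots of particles and few transcripts. Zero to sixteen hours is a sensible first choice, and you can test finishing at eight to twelve for richer vesicles. Before shipping, show that the message is full length and that recipient cells make the protein.

Why is loading so brief? Poration suppresses mTORC1 and activates autophagy, and recovery may end the loading. That remains a hypothesis, which you could probe by tracking phospho-S6 and LC3-II. The timings also have a thin basis, so measure again for different cells, cargoes or pulses, and do not assume they apply to stable lines or chemical transfection.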